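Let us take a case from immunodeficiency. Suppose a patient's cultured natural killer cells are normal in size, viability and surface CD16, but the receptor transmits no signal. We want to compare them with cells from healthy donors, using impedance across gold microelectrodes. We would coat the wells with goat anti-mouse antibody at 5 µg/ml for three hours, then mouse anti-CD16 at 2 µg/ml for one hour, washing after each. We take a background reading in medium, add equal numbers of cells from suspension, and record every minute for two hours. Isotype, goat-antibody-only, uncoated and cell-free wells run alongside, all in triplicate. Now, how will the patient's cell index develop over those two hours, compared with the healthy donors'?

The electrodes report how much of their surface is covered by closely apposed, insulating membrane. A small, round lymphocyte resting on gold obstructs little current. When CD16 signals, the NK cell reorganises its actin and flattens, greatly enlarging that contact, and this should supply most of your signal.

Could the antibody raise impedance simply by tethering cells? Your patient's CD16 will bind normally, and isotype wells cannot fully model that capture. To erase the difference, however, tethering would have to produce nearly as much close contact as active spreading. Cells settle onto the electrodes in every well anyway, and anchoring a sphere enlarges its footprint only modestly. I would expect a small offset at most. Healthy cells treated with a Src-family kinase inhibitor would show its size if you wanted to measure it.

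Cultured NK cells might also adhere through integrins independently of CD16, or respond to the Fc portions of the coating antibodies. These wells offer no deliberately supplied integrin ligand, and goat IgG engages human CD16 poorly, so both effects should be minor. Your isotype, goat-antibody-only and uncoated wells will reveal them, while the background reading accounts for the coating itself.

I expect the patient's cell index to show only a small early rise as the cells settle, then stay low and nearly flat for the two hours, at or slightly above their own isotype control. Healthy donors' cells should rise clearly within minutes to tens of minutes, reaching a peak or plateau roughly within the first hour and perhaps declining afterwards. Compare the peak or area under the curve after subtracting each person's isotype trace. The patient's CD16-specific response should be largely absent.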